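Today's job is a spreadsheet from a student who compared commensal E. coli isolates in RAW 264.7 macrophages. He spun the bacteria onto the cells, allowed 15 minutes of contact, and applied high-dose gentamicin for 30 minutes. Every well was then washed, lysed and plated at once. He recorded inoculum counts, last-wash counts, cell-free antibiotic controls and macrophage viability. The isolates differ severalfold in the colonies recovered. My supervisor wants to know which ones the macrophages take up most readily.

Gentamicin and unequal lysate counts make me pause over whether some isolates are getting back out. That matters in survival experiments, where cells spend many hours in the drug. Repeated exit adds up, the escaped bacteria die, and an isolate looks well cleared despite normal bulk viability. There I would remove the antibiotic for about two hours and plate both medium and cells, shortening that period if microscopy or timed colony counts showed growth.

Here, every well was harvested straight after the initial half-hour treatment. These are the counts that a survival experiment would use as its baseline. There was no maintenance period over which release could build into a severalfold gap, and I am being asked about uptake. The standard calculation fits.

I will work through it in this order.

1. I will check the cell-free controls to see that this gentamicin treatment killed every isolate, and confirm that the last washes were essentially clear. This matters most, since surviving external bacteria would be counted as engulfed.
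2. I will check that macrophage numbers, viability and bacteria added per cell were comparable across wells.
3. I will turn colonies into counts per well by multiplying by the dilution factor and by total lysate volume over plated volume.
4. I will calculate percent uptake as 100 times the protected count divided by the measured inoculum for that isolate.
5. I will average replicate wells within each day, then compare log-transformed values across independent days.
6. I will rank from highest to lowest and show the spread, without forcing an order on isolates that are indistinguishable.

My figure legend will define uptake as viable, gentamicin-protected bacteria recovered 45 minutes after contact began, since plating cannot count any that were killed immediately after engulfment. I can send the ranking to my supervisor without asking the student for additional wells.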